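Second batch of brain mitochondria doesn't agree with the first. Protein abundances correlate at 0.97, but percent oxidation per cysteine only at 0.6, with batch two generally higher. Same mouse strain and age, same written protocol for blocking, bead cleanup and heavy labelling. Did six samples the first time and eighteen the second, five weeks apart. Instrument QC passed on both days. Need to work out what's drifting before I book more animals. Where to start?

My best bet is artefactual oxidation before blocking, because eighteen samples wait longer than six. Plot each sample's median oxidation against processing order. A rise implicates waiting, while a uniform offset suggests reagents or a shared delay.

- For delays, work in sixes, keep everything cold and block immediately.
- Aged blocker leaves free thiols that take the heavy label, so make it fresh.
- Check that reductant and heavy label lots matched, since weak reagents could have depressed batch one.

Also compare well-measured sites within batches. If those correlate near 0.6 too, the narrow oxidation range may explain the correlation, though not the offset.

Before booking animals, split spare material between immediate and delayed blocking, with old and fresh reagent. Include no-reductant controls, where heavy signal reveals incomplete blocking.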